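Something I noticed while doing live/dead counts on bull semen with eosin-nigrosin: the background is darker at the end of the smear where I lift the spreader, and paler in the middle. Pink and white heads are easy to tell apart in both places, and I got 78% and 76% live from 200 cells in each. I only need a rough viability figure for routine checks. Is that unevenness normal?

Yes, that's normal. The spreader leaves a thicker film where you slow down or lift it, and more nigrosin means a darker background. Your 78% and 76% agree well, since a count of 200 cells carries a 95% margin of about six percentage points either way. Report about 77% live and carry on.

There's no need to change your method, but a few habits keep routine counts comparable:

1. Count 200 cells across several fields wherever the heads are separate and the colours clear, skipping any thick or cracked patches.
2. Keep the stain and slides at about 37°C, as cold shock raises the dead count.
3. Use the same mixing time, around 30 seconds, and dry the smear quickly, because live cells can take up eosin if left wet.
4. Score partly pink heads the same way each time, usually as dead.

If the dark end ever becomes hard to read, use a smaller drop and run the spreader off the slide in one steady stroke.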